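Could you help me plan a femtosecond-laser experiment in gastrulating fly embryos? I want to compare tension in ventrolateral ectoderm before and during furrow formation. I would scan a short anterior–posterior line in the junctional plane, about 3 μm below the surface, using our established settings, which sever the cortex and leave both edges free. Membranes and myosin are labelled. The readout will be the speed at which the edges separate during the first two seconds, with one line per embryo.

Your usual junctional plane is the right one. Firing a few micrometres down is a problem when a laser burn must fasten Drosophila epithelium in place. Experience at the microscope is that those deeper anchors resist and then detach, while ones against the vitelline membrane can last through invagination. Your settings leave the edges free, however, and their movement is your signal. There is no attachment to fail, so this is an ordinary recoil experiment.

1. Dechorionate the embryos and mount them with the ventrolateral surface facing the objective.
2. Assign each to the earlier or later group from its morphology and ventral myosin signal.
3. Choose a site at a consistent distance from the ventral midline, and bring the junctions into focus. Keep line length and orientation the same, because both affect recoil.
4. Record a few seconds of baseline at a frame rate that gives several images per second.
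5. Make the cut with your established settings, and continue recording through the two-second window.
6. Follow vertices on opposite sides of the cut, and plot their separation perpendicular to the line against time. An anterior–posterior cut reports on tension along the dorsoventral direction.
7. Take the initial slope of that plot as the recoil speed. For the first interval, this is the increase in separation divided by the elapsed time.
8. Compare the groups with each embryo as one replicate. As in any recoil assay, speed reflects tension divided by local drag, so it gives relative tension where drag is similar.

Go ahead with the cuts at 3 μm, and report initial recoil speed before and during furrow formation.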